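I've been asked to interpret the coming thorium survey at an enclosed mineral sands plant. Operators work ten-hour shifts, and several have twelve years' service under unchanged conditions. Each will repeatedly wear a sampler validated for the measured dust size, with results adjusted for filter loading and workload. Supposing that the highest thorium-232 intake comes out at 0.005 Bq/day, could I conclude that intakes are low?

This is intake calculated from air, which makes me think of dustier plants, where bioassay can give three to four times the recorded value. The likely culprits are inefficient inlets, mixed job groups and understated breathing, and this survey addresses each.

Could a body measurement tell me more? It would need enough thorium to detect. Years at 1 Bq/day give roughly 0.2 mBq/day in urine and 20 Bq in the lungs, so I'd expect 0.001 mBq/day and 0.1 Bq. The first is below ICP-MS limits even before dietary thorium intrudes, and the second is a hundredth of what lung counting needs at best.

At this level, corrected air sampling is the preferred method. I would conclude that intakes are low, and report them as calculated, with no multiplier and no bioassay.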